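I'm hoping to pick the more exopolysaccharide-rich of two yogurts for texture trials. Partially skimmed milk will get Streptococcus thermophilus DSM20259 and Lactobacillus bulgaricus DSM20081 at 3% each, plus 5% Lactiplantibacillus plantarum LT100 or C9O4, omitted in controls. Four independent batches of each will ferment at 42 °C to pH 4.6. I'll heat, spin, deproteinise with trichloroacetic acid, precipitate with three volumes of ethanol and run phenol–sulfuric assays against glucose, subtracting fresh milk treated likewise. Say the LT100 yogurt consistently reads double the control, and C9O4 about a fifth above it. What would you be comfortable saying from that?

Phenol–sulfuric acid responds to nearly any sugar in the pellet, so I would first weigh lactose against polymer. Yogurt retains roughly 40 g/L of small sugars, whereas exopolysaccharide is typically around 0.05–0.5 g/L. Most lactose stays in the ethanol, but without washing or dialysis, just 0.5% carryover contributes about 0.2 g/L. Fresh milk corrects this only approximately, because fermentation changes both the sugars and the pellet.

That matters more for the ratio than for the ranking. Your yogurts share the same milk and starters and stop at the same pH, so their residual sugars should agree within a few grams per litre. At that carryover, they would differ by only about 10–20 mg/L. This could account for C9O4's extra fifth, but doubling a net control value of, say, 100 mg/L would require LT100 pellets to trap about half as much liquid again in every batch. That is unlikely unless they contain substantially more precipitate. A shared blank error leaves the order intact, although oversubtracting 50 mg/L would turn a true 150 versus 250 into 100 versus 200.

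The 5% inoculum could also bring in carbohydrate. Broth containing roughly 1 g/L of precipitable material would add 50 mg/L. However, if both strains are prepared alike, C9O4 receives the same medium, and its small increase suggests that this contribution cannot explain LT100. Polymer made beforehand by LT100 could contribute, but it would still be exopolysaccharide in your yogurt.

I would be comfortable choosing LT100 for the texture trials and saying that it gives more ethanol-precipitable carbohydrate, most likely exopolysaccharide. I would not claim much for C9O4 over the control, or that LT100 itself made the extra polymer, since it might stimulate the starters. Dialyse the redissolved pellets before quoting an absolute yield or an exact twofold increase.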